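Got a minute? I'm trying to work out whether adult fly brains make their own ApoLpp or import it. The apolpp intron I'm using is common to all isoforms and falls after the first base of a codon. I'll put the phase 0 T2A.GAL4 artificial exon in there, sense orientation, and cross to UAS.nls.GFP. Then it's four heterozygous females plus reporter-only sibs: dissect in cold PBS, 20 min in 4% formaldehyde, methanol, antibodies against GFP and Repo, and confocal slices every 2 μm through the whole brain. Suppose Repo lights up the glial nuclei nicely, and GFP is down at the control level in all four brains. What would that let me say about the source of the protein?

A T2A.GAL4 exon gets spliced into the host transcript and translated in whatever frame the upstream exon hands it, so the cassette has to match the intron's phase. An intron that falls after the first base of a codon is phase 1. With your phase 0 cassette, that leftover base shifts the frame, and the ribosome reads nonsense until it hits a stop. You won't get GAL4 from any isoform, however strongly apolpp is transcribed.

So blank brains would tell you nothing about where the protein comes from. You'd get them whether the brain makes ApoLpp or imports it, and good Repo staining only shows that the fixation, antibody access and imaging worked.

Swap in the phase 1 cassette, sequence the junction, and check that the fat body lights up, since it expresses apolpp strongly. If it's bright and the brains are still at control level, that would favour import of any ApoLpp you find there. If brain nuclei light up, Repo will tell you which are glia.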